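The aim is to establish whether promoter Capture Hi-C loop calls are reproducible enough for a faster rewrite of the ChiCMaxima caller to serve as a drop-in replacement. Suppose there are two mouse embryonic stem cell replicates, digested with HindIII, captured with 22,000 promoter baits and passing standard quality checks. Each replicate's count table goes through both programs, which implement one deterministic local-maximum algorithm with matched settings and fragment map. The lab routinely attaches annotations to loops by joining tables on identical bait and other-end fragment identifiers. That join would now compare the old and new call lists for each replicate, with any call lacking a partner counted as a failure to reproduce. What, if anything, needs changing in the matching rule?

An exact join is the right test if a correct rewrite must return the very same fragment pairs, and if those pairs carry the same identifiers in both outputs.

The obvious doubt is that local maxima wander. Capture Hi-C counts are sparse at HindIII resolution, so sampling noise can move a peak to a neighbouring fragment, and exact matching between biological replicates would understate their agreement, although results on this differ between labs. Your comparison, however, stays within each replicate. Both programs receive the same count table, including the same noise, and apply one deterministic algorithm with matched settings. Sampling therefore cannot move a peak between the two lists.

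The join itself comes from your annotation routine, so its suitability here also needs a reason. It would mislead if an identifier referred to different fragments in the two programs, but they share a fragment map and input. If the rewrite nevertheless shifted the numbering or swapped bait and other end, it would break your annotation joins too, and you would want the comparison to fail. Because you count any unpartnered call, both lost and newly introduced loops are covered.

The least certain point is whether two implementations of one algorithm must agree numerically. A faster version could sum values in another order during smoothing, or resolve tied maxima differently, thereby shifting a peak or tipping a borderline call across a threshold. Such a difference might be biologically trivial, but it would still be caused by changing the software, and it could change which annotation a loop receives. For a drop-in replacement, that is something the test should reveal. Allowing a window of a fragment or two would conceal these shifts, along with real off-by-one errors.

Nothing in the matching rule needs changing. Join the old and new calls within each replicate on identical bait and other-end identifiers, and count every unpartnered call from either list as a failure to reproduce, as you planned.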